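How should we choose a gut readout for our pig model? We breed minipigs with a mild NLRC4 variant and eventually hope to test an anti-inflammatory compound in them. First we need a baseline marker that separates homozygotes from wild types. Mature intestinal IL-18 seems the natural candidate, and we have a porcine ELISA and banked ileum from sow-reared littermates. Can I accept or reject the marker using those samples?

Compare germ-free piglets of both genotypes, alongside colonized ones, before you reject it. Resident microbes can induce so much gut IL-18 that a mild variant adds nothing visible, even within a litter. Removing them can take wild-type levels close to zero while leaving the variant's output standing. Your bank could establish the marker if cleaved IL-18 already differs, but overlap would settle nothing.

This reasoning comes from a single mouse line, and the mechanism is unproven. Treat a large fall in germ-free wild-type IL-18 as something to verify in pigs. If the banked samples overlap, proceed as follows.

1. Measure circulating IL-18 in your herd. Blood may show a phenotype that intestinal tissue hides.
2. Mate heterozygotes and arrange sterile surgical delivery into isolators with a gnotobiotic unit. Allow months for breeding and gestation.
3. Genotype the piglets, keep them isolated until sampling, and monitor sterility with both culture and 16S PCR.
4. Rear colonized piglets of both genotypes on the same diet. Balance age and sex across the four groups, and estimate numbers from the variance in your banked samples.
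5. At necropsy, save serum and snap-freeze rinsed, weighed, full-thickness ileum and colon from fixed sites. Epithelium alone might give you only precursor.
6. Assay the groups side by side, correcting for total protein. Blot each piglet separately with an antibody validated for pig IL-18. You need more of the roughly 18 kDa mature form, since an ELISA may also count precursor.
7. Within each segment, subtract the wild-type mean from the mutant mean under each rearing condition. Then test whether the germ-free gap exceeds the colonized gap, using the genotype-by-housing interaction.

Keep the colonized groups even if money is tight, because they let you test masking and catch a variant that needs microbial ligands. If the marker separates genotypes only in isolators, plan on using isolators when you use it to assess your compound.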